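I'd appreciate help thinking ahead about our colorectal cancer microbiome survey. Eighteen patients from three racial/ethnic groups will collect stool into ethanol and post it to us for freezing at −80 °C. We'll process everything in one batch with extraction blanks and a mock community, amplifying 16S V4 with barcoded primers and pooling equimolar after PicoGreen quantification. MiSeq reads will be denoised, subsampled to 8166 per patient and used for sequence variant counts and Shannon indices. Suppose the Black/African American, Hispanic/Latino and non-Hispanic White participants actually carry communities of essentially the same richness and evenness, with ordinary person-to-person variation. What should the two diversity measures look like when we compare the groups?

Both measures should overlap broadly across the three groups, with similar centres and, most likely, no significant difference. Individual patients may differ considerably, perhaps twofold or more in sequence variant count, with Shannon indices of very roughly 3 to 4 on a natural log scale. With only about six people per group, the medians won't match exactly, and one group may sit a little higher by chance.

Could one group look less diverse simply because its samples gave fewer reads? That would require unequal depth to carry through into the diversity calculation, and your design largely prevents it. Equimolar pooling should give broadly similar read totals, and subsampling then compares everyone at 8166 reads. Denoising can recover a few more rare variants from deeper libraries, but this would need a substantial depth imbalance between groups to matter. Stool supplies plenty of bacterial DNA, and all your samples share the same preservation and processing batch, so there is no reason to expect one. Very rare organisms will be missed to a similar extent in every group, and they contribute little to Shannon diversity anyway.

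Plot the individual values by group and compare each measure with a Kruskal–Wallis test, which has about a 5% chance of a false positive at the usual threshold. The expected result would be reported as no detectable difference in richness or Shannon diversity among these eighteen patients.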